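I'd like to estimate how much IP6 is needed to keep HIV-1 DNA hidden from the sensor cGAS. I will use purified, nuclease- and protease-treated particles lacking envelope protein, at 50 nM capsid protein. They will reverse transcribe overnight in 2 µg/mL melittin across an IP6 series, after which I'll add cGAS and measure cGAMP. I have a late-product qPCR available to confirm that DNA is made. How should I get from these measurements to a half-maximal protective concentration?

Your estimate will only be meaningful if the cores respond to the IP6 you add, so settle that before fitting a curve. With melittin below about 2.5 µg/mL, these particles can make late DNA with no IP6 supplied. Simply confirming that DNA is made at 2 µg/mL could leave you with an assay that understates their requirement.

Begin with a small run without cGAS. Test 1, 2, 2.5 and 10 µg/mL melittin, each with zero and 40 µM IP6, holding the particles at 50 nM capsid protein. Add one control without melittin and one without dNTPs. The second shows how much DNA, such as plasmid, was there before synthesis. Incubate for 16 hours at 37°C and measure late products.

What you do next depends on the pairs.

If 2 µg/mL gives strong synthesis with IP6 and clearly less without it, your planned dose can stay.

If the two reactions are similar, look first at 10 µg/mL. At that dose, particles like yours reverse transcribe efficiently, and leaving out IP6 impairs them. Switch if your own pair confirms this.

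If neither dose separates the reactions, check the background, capsid concentration and melittin lot, and titrate again. Do not conclude that the capsids are exceptionally stable. Stay under about 25 µg/mL as you explore, because more melittin can inhibit the cGAS assay and could be mistaken for protection.

With the dose fixed, run the IP6 series, including zero, and measure both late DNA and cGAMP at each point. You need both because low cGAMP can mean either that DNA is hidden or that little was made. Fit the protective concentration from cGAMP relative to DNA, using only points with DNA well above background, and report it together with the melittin dose that passed.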